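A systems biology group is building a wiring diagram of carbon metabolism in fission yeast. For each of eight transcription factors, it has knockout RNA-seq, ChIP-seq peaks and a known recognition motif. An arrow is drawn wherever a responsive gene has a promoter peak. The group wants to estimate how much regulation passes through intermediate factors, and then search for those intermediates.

A true peak requires occupancy followed by recovery, so expected detected targets = direct targets × sensitivity. At two-thirds sensitivity, a third of direct arrows vanish, each implying a needless intermediate. Estimate each factor's sensitivity from independently established targets.

Another ChIP dataset can restore arrows, but both depend on crosslinking and antibodies, so their misses can coincide. Therefore draw provisional arrows to peakless responsive genes with proximal motifs, and calculate the indirect share with and without them. Test those arrows by UV damage footprinting or motif mutation before seeking intermediates.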